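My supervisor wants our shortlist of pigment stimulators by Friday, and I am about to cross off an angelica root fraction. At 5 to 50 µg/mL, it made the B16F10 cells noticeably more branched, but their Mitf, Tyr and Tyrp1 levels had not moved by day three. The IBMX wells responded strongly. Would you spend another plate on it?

Yes. Your fraction may strengthen signals that keratinocytes normally provide and your dishes lack. IBMX responding cannot rule that out, and the branching is another reason to look.

Run four conditions for 72 hours: vehicle, fraction, roughly 0.2 nM αMSH, and fraction plus that αMSH. The hormone alone must leave the genes at baseline, so reduce it if necessary. Judge the combination against hormone alone, and test the interaction by two-way ANOVA on ΔCt. A rescue is not guaranteed, but keep the fraction listed until you know.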